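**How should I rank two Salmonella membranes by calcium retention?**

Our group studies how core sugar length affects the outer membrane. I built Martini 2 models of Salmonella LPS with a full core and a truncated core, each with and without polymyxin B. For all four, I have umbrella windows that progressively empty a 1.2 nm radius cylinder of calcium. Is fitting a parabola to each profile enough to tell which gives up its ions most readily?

A parabola only answers that if the patches are in the same physical state. In Martini 2, a calcium-poor patch can lock up, water included, and polymyxin can move that transition closer to normal calcium levels. The resulting curvature could scramble your ranking while looking well converged. The evidence covers little variety in composition, so locate the transition separately in your four systems.

1. Map calcium, core beads and headgroup water in the membrane plane, averaging over the closing microsecond of every window. Crisp water spots are the clearest warning.
2. Measure the root mean square fluctuation of the lipid A phosphates over that period.
3. Compare it with the matching chemotype's unrestrained, drug-free value. A drop accompanied by crisp maps marks the onset.
4. Fit F = k(ξ − ξ₀)² + c near each minimum, where ξ is calcium count per area and ξ₀ its preferred value.

Lower k means easier release, provided all four remain mobile across the compared range. Otherwise, report the ranking as confounded by freezing. Confirm any peptide effect with all-atom runs examined the same way.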